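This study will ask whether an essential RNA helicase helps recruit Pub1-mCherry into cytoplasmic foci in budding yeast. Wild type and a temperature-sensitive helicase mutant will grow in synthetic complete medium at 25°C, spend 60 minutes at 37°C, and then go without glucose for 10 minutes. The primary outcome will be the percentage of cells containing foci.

The genotype comparison will wait until wild type is shown to respond after heating. An hour at 37°C inhibits starvation-induced Pab1-GFP granules in cells from YPD at 25°C. Our medium and marker may or may not behave likewise, and if they do, a low mutant score would not implicate the helicase.

We will therefore cross three wild-type heating times (0, 10 and 60 minutes) with two starvation times (10 and 30 minutes), each with a fed control. Unheated cells starved for 10 minutes will define full induction. Helicase inactivation will be assayed separately.

Why would prior warmth reduce foci? The cause is unknown. Chaperones induced by heat might block assembly, but that is conjecture, and slower assembly or poorer recruitment of the marker could also explain it.

Our choice does not require that answer. We will retain 60 minutes if wild-type induction is intact, and consider later scoring if it merely lags. If it remains low, we will use a 10-minute shift, provided that this inactivates the helicase, and otherwise deplete the protein without heating.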